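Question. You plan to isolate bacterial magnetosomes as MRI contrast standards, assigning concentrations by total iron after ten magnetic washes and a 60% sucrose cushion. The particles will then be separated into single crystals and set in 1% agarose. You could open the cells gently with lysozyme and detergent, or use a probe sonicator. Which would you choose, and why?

Model answer. Sonication might shorten chains, but that is harmless when single crystals are wanted. More important is that an elemental total stands for one kind of particle, since any other contributor inflates such a figure. Similarly, an enzyme crowded on a sensor chip can seem to release its ligand too fast, probably because departing cleavage products are counted as dissociation. Here the likely extra contributor is unbroken bacteria, leaving the standards with fewer free crystals than labelled.

I would sonicate. Whole cells can follow magnetosomes through washes and cushion, with perhaps just 25–45% of their iron in magnetite. Enzymatic lysis of about 90% could thus overstate free magnetosomes by a calculated 25–45%, while looking more productive. I would pulse for 20 minutes in the cold, verify at least 99% lysis by cell counts, and assay iron only once electron microscopy shows no cells.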